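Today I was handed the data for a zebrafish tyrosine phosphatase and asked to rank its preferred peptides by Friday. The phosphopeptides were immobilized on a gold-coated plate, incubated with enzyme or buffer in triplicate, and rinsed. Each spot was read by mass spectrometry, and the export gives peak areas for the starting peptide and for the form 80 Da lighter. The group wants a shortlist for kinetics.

Could a spot look like a hit without losing phosphate? That happens when activity is inferred from fading antibody stain, since enzyme stuck to a peptide can keep the antibody off. With such data I would want an inactive mutant, a stain for bound protein and a urea strip before believing the ranking.

Here, though, the export contains the product peak. A loss of 80 Da is the shift expected for dephosphorylation, and protein merely covering a peptide cannot create it. There is no antibody to block, so I don't need masking controls and can use the ordinary comparison with buffer.

For each spot I'll calculate apparent conversion as product area / (product area + starting peptide area). I'll drop spots with too little total signal, average the triplicates, subtract the matching buffer value and sort. Peptides near complete conversion will be listed as tied, because an endpoint can't separate them.

The top of that ranking goes to the group on Friday as the best substrates among those on the plate, ready for kcat/KM measurements.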